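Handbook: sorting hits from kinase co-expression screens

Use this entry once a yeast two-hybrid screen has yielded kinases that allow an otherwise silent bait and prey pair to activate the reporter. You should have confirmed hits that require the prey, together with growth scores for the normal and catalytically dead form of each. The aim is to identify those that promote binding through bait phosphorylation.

Colonies arise when a kinase unites the partners by phosphorylation, by bridging or by both, so bridging can hide catalysis.

1. Label hits whose dead form grows "undetermined", because discarding them can lose real candidates.
2. Compare every hit's active form, dead form and empty vector in bait-expressing mammalian cells, matching expression to isolate catalysis.
3. Measure immunoprecipitated bait's phosphostain/total protein and its bound/input ratio in a separate recombinant prey pull-down, since ratios correct for abundance.
4. Advance active kinases that exceed both controls in both assays beyond replicate variation, since either change alone is insufficient.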